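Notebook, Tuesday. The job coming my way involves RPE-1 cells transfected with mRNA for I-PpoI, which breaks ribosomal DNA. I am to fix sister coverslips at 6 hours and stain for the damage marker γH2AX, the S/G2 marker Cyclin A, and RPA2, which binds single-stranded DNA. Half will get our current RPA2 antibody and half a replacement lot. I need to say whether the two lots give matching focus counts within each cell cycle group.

These foci form when broken ends are trimmed and RPA coats the exposed strand. In RPE-1 after I-PpoI mRNA, that happens chiefly in S/G2 for 2 hours, and G1 joins in by around 4. A lone late sample could thus mislead me if I were asking whether trimming depends on stage.

But I am comparing antibodies on coverslips fixed together. Whatever G1 signal has developed will be there for both lots to detect. I'll fix at 6 hours, count nucleolar foci with identical settings, and accept the replacement if the counts agree.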